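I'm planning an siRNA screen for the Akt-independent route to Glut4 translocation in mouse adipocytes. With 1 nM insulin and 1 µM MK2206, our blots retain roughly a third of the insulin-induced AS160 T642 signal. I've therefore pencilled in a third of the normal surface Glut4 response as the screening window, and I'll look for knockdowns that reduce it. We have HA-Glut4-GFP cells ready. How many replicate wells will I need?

A quick power calculation would assume a window that may not exist. MK2206 can leave substantial T642 phosphorylation while abolishing translocation, so your true window could be essentially zero. Even a discounted estimate from the band is unsafe, and no number of wells can detect the loss of an absent response.

Measure the window first, particularly since labs disagree on this point. Run vehicle and half-log doses from 0.01 to 10 µM, each with and without insulin. Stain unpermeabilized cells and record background-corrected HA/GFP in at least three experiments. The fraction left is (insulin with drug − drug alone) / (insulin with vehicle − vehicle alone).

Find the lowest dose that brings this within a preset 5–10% of zero, regardless of the band, and verify that drug-resistant Akt2-W80A restores the response there. If 1 µM gives both block and rescue, there is nothing to screen under these conditions. If a reproducible response persists as the dose rises, use its measured size and variance to calculate replicates, though its independence from Akt will still need testing.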